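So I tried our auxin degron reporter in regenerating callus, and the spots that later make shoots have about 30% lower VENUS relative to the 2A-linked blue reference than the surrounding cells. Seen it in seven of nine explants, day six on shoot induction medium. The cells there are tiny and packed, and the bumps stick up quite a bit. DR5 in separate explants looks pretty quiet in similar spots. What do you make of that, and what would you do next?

Lower VENUS suggests more auxin, but I wouldn't believe it yet, because those bumps differ optically and in growth. I'd check three explanations in order:

1. Geometry could lower the ratio, since exposed nuclei lose less blue signal than buried ones. Remeasure your stacks using background-subtracted nuclear masks, comparing only surface nuclei.
2. The reporter could dip by itself, perhaps because rapid division shifts the balance of mature fluorophores. Even without a degron, pRPS5a-driven VENUS-2A-TagBFP dips at the center of Arabidopsis inflorescence meristems, though callus may differ. Image a degron-dead version identically, with the same promoter and fluorophores. Only a dip beyond the control's counts toward auxin.
3. Auxin really could be higher. Quiet DR5 doesn't exclude that, since it reports transcription, which cytokinin-rich medium can dampen. Auxinole should narrow the gap if so.

If the dip survives, follow explants daily from day three, ideally with a red DR5 in the same tissue, to see whether it precedes the bump.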